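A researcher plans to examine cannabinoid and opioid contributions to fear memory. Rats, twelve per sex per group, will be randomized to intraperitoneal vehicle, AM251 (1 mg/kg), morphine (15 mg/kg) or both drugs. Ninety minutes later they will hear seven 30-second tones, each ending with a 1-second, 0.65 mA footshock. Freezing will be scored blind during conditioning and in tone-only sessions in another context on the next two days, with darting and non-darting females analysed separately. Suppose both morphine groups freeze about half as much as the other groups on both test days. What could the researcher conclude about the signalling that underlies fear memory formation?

If you concluded that opioid signalling suppresses memory formation and proved wrong, the likeliest cause would be the shock itself. Vehicle controls and a fixed 0.65 mA current cannot ensure that every rat experiences an equally painful event. Morphine at 15 mg/kg is a strongly analgesic dose in rats and remains active at ninety minutes. Because conditioning depends on shock aversiveness, blunting this moderate shock could plausibly halve later freezing with the memory machinery intact. AM251 blocks CB1 receptors and would not be expected to abolish that analgesia, so both morphine groups would be affected.

Freezing during conditioning could look reassuring, because morphine causes immobility at this dose that even a blinded scorer can mistake for fear. Separating darting females does not resolve this.

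State dependence is another credible contributor. The rats learn under morphine and are tested without it, so an established memory might be retrieved poorly on both days.

You could conclude that morphine before training reduces later cued freezing, and that this AM251 dose does not evidently prevent the reduction. You could not attribute that to memory signalling or exclude a cannabinoid role, since analgesia alone predicts the pattern and is the leading explanation. To separate them, measure flinch, jump and vocalization thresholds at ninety minutes, and compare groups trained with shocks matched for response. Add morphine immediately after training to test consolidation with shock perception intact, and a drug-state-matched test, with unshocked controls for immobility, to assess retrieval.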